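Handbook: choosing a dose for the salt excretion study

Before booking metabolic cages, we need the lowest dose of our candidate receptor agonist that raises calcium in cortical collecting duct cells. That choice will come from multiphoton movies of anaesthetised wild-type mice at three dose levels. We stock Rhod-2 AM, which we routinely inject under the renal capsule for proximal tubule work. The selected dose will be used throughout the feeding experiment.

1. Load by micropuncture for this project. Subcapsular dye barely labels collecting ducts, even with sulfinpyrazone to block export, so every dose could appear inactive.
2. Stabilise the exteriorised kidney and inject a filterable green tracer intravenously. Distal segments reveal themselves by filling late.
3. Dilute DMSO stock to 100–200 µM Rhod-2 AM in saline. Infuse slowly through a sharp micropipette into distal tubules or neighbouring interstitium at several sites. Allow 30 minutes for ester cleavage. These settings need piloting.
4. Accept branching, cobblestone ducts with continuing flow and cytoplasm brighter than in uninjected areas. Evidence for this route is only qualitative, so check every kidney. Reject damaged or speckled cells, which misreport cytosolic calcium.
5. Record equal baseline and treatment periods at 1 Hz. Untreated cells can spike about threefold, making an ineffective dose look active.
6. Calculate background-subtracted F/F₀, with F₀ taken between spikes. End with local ATP to show that silent cells can respond.
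7. Choose the lowest dose whose change in mean signal or spike frequency exceeds vehicle across mice. Avoid ranking by percentage of responders, which uneven loading can distort.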